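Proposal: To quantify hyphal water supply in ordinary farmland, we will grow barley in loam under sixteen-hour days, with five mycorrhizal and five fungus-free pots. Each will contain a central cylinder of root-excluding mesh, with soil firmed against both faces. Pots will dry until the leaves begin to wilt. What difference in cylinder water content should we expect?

Review: Your method inserts an interface into a normally continuous medium. Such interfaces can add resistance, and a treatment that cancels it will appear to improve on nature.

I therefore expect wetter control cylinders, possibly for reasons irrelevant to farmland. Firming doesn't prevent drying loam from losing contact with mesh, probably through shrinkage. Hyphae seem to bridge this partial air gap, so colonized cylinders may dry only as far as undivided soil would, and subtraction would exaggerate their contribution.

Measure that resistance before extrapolating. Evaporate saturated, fungus-free cores with and without a central mesh, weighing them and logging potentials on both sides over your pots' moisture range. At harvest, use the moisture outside each cylinder to predict the inside from both sets of cores. Controls should follow the mesh cores, and colonized cylinders must dry beyond the undivided prediction to suggest anything more than bridging.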